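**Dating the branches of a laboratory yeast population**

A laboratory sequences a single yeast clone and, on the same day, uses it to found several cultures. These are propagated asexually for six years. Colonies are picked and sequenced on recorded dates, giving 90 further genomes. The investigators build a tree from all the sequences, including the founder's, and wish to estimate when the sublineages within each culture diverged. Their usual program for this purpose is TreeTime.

The choice of dating program deserves care when the root is unknown. TreeTime, or rtt used before node.dating, then locates it by root-to-tip regression, which ignores common ancestry and can choose wrongly. The resulting durations disagree with the substitution counts, and programs that fit root and dates together, such as BactDating, treedater and LSD, are preferable.

Here, however, every culture descends from a sequenced founder. The root is known from the design, and no search is needed. Given the correct root and a suitable clock, all of these programs fail diagnostics only occasionally and about equally often. The investigators can use TreeTime as usual.

They first root the tree at the founder and assign it the starting date. They plot distance from the founder against sampling time to see whether enough change has accumulated for dating. They then run TreeTime on the rooted tree, alignment and dates, with `--keep-root` so that the placement is retained.

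Routine model checking follows. A posterior predictive check, available in DiagnoDating, simulates substitutions on the dated tree. The mean, variance and maximum of the branch lengths, together with the share contributed by internal branches, are compared with the observations under false discovery rate correction.

Residuals require a sample of trees, because those from a point estimate are too tightly grouped. An approximate posterior is obtained by multiplying the fitted durations by the rate and running BactDating briefly with a continuous strict clock, its clock and coalescent rates held constant. For a branch bearing l substitutions, u is drawn uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. The values qnorm(u) are tested against N(0,1) by the Anderson-Darling test, and the median p-value over trees is reported.

A failure here would direct attention to unusual branches, a changed mutation rate or the division into separate cultures. If the checks pass, the investigators report TreeTime's dates as estimates, with their uncertainty.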